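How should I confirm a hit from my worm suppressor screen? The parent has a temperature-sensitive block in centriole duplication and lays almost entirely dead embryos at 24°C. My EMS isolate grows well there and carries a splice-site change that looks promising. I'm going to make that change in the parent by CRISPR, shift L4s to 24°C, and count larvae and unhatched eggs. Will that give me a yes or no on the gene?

Add a set of plates at 23.5°C, with the unedited parent next to your edited line at both temperatures. A true suppressor can barely rescue at 24°C after being recreated, yet rescue clearly half a degree lower. Your plan can therefore give you a yes, but it can't give you a safe no. The evidence is one allele, so the frequency is unknown and the offset is just a starting point.

Put a thermometer where the plates sit. At each temperature, the number to beat is the parent's surviving fraction, since cooling may help it as well. If the splice change kills some embryos on its own, multiply its surviving fraction by the parent's and use that.

Clear rescue at 24°C settles the matter without the cooler plates. Rescue only at 23.5°C makes it a partial suppressor worth keeping. If you see neither, repair the splice site in the EMS isolate and compare repaired and unrepaired worms at 24°C. Keep the gene if the repair removes or clearly reduces rescue. Otherwise, go to your next candidate.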